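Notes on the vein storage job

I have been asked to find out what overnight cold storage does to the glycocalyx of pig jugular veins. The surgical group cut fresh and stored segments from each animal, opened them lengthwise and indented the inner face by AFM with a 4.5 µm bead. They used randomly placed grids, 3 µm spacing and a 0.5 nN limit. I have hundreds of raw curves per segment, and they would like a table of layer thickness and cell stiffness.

What catches my eye is that this is excised endothelium, so the bead probably met both coated and bare sites. A bare cell often stiffens with depth, and the brush model turns that into a short layer on a stiff cell. If storage strips patches away, a pooled mean or median would suggest thinning and stiffening even with the surviving coat unchanged. I need to sort the curves before believing the fits.

First, I will retain curves with no modulus plateau, since filtering them out could remove bare sites.

Next, I will fit F = (16/9)E√R δ^(3/2) near contact and near maximum load to get shallow and deep moduli. Here δ is indentation and R is 2.25 µm.

The deep fit supplies the contact position Z₀ for the separation h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the sample. I will fit every curve with F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9, obtaining a provisional length L and grafting density N.

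Then comes the decisive part. I will fit a two-component Gaussian mixture to log deep modulus and log L, keep the best of many random starts and give each curve its likeliest label. Long, soft sites are covered and keep L, N and the deep modulus. Short, stiff sites are bare and keep only the shallow modulus.

For each pig and condition, my table will list covered fraction, covered-site length and both classes' moduli, with lengths and moduli averaged logarithmically. I will add effective coverage, which is covered fraction times mean covered-site NL.

Support for this approach is limited and comes from mice, and the algorithm always finds two groups. I will look for distinct clusters, patches on the label maps and covered-site shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion of a spare segment should move curves into the bare cluster without shifting the centers much. Without staining, "bare" only means that I detected no brush mechanically.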